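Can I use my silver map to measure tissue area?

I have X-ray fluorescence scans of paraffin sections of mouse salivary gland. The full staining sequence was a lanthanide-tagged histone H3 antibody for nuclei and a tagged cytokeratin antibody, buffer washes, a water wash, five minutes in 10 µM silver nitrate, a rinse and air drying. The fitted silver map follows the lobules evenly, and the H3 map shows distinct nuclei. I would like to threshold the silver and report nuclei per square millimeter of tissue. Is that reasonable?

Yes, that is a reasonable use of these maps.

Silver counterstaining is a concern when it follows an iridium DNA intercalator. The two can precipitate as flakes that add signal to both channels and can pass for nuclei. Your nuclei are labeled with an H3 antibody, and your sequence contains no iridium, so that reaction cannot occur. You can keep both the sections and the stain.

Carry on with the ordinary measurement:

1. Choose an area of bare support in each scan to establish the silver background.
2. Set a threshold that separates tissue from that background, using the same rule for every scan.
3. Lay the resulting mask over the cytokeratin and H3 maps to confirm that it includes the gland. Exclude folds and torn edges, and decide once whether duct lumens count as tissue.
4. Multiply the number of mask pixels by the area of one pixel. If that gives square micrometers, divide by 1,000,000 to obtain square millimeters.
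5. Segment nuclei in the H3 map, separating touching ones with a watershed or your usual software. Review a few fields by eye for merged or split nuclei.
6. Count the nuclei whose centers lie inside the mask, and divide by the mask area.
7. If you have several fields from one mouse, divide their total count by their total area. Use the mouse as the unit when comparing groups.

Keep section thickness and scan settings consistent, since thicker sections contain more nuclear profiles and coarser pixels merge close neighbors. Report the result as nuclear profiles per square millimeter of section, along with your threshold rule and how you treated lumens. An even silver map that follows the lobules is just what this calculation needs for its denominator.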